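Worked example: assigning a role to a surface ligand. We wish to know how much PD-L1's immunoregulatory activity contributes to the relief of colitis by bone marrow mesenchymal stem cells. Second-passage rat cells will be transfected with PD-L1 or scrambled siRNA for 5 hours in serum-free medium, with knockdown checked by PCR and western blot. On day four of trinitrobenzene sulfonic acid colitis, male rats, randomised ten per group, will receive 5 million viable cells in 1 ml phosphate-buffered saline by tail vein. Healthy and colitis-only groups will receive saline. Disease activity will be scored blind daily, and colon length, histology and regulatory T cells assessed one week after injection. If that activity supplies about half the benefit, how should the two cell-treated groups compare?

siRNA lowers PD-L1 production incompletely and for several days. Could its fading hide the effect? Most intravenously injected stem cells are cleared within a few days, so a good knockdown should cover their main period of action. Both cell groups also share the transfection procedure and viable dose.

The knockdown group should therefore fall roughly midway between the scrambled and colitis-only groups, with higher disease scores, shorter colons, worse histology and probably fewer regulatory T cells than the scrambled group. For illustration, if untreated colitis scores 8 and scrambled cells reduce this to 4, knockdown cells should give about 6, or slightly less because some PD-L1 remains.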